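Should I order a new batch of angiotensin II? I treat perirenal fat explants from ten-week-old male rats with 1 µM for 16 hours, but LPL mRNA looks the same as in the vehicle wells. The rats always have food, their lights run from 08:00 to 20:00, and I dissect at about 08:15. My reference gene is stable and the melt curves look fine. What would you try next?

Flat results like yours can arise because explants carry the donor's state into the dish. Phospholipase C β4, the likely relay for LPL suppression, rises and falls daily. Although rats eat overnight, their fat responds hours later, around mid-light and lights-off. You are dissecting almost at lights-on, when even good peptide may do nothing detectable.

Before reordering, move euthanasia to 14:00, six hours after your lights come on, and keep feeding as usual. This default rests on little evidence, so check it by running your current batch on both early and afternoon tissue.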